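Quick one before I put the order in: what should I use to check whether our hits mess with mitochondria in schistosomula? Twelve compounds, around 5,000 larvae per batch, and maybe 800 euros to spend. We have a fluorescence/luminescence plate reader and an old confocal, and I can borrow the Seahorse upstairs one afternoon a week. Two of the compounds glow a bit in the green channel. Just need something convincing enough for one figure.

I'd use TMRE on the confocal, with a viability check alongside. It reports mitochondrial membrane potential, costs little, needs few larvae and reads in red, away from your green compounds. Order TMRE, FCCP and glass-bottomed 96-well plates, which should leave you well within budget.

- Use about 100 larvae per well in triplicate. Twelve compounds plus vehicle and FCCP takes 4,200, leaving some for compound-only wells to check for red fluorescence. Keep larval age fixed, since they become more glycolytic after transformation.
- Treat for 1 to 3 hours at about the concentration that gave the hit, with matched DMSO. Dying larvae lose potential whatever killed them, so you want an effect that comes first.
- Start with 100 nM TMRE for 30 to 60 minutes at 37 °C, and leave it in for imaging. Run a pilot to find the lowest concentration that gives a clear signal and a large drop with 10 µM FCCP.
- Excite at 543 or 561 nm with fixed settings and measure 20 to 30 larvae per well. Exclude the gut and acetabular glands if they stain brightly, and use fast scans, since anaesthetics can affect mitochondria.
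- Score motility and morphology in the same wells, and repeat with three independent batches, using batch as your n.

For the figure, show representative images and TMRE intensity relative to vehicle, with viability at the same time point.

If you want to distinguish uncoupling from respiratory inhibition, take the best two or three hits to the Seahorse, provided you can buy a few cartridges from upstairs. Uncouplers raise oxygen consumption and inhibitors lower it, but allow an afternoon to optimise larvae per well. It's also the better option if TMRE loads poorly. CellTiter-Glo is a quick supporting assay, although ATP falls with any toxicity and glycolysis can mask a mitochondrial effect. Skip JC-1, because your fluorescent compounds could distort its red/green ratio.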